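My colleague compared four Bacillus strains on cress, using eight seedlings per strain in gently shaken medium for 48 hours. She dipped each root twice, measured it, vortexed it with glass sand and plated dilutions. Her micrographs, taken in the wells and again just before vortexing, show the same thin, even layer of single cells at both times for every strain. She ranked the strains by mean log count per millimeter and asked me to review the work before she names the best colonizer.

A washed-root count represents the bacteria that stay on through handling, so it compares strains fairly when handling removes little. It becomes misleading when some strains build bulky, floc-like biofilms that tear away in the rinse. Those strains are undercounted, and one then also needs to measure their passage from a colonized seedling to a sterile one.

Her micrographs settle that question. Every strain formed a thin layer that looked the same after dipping as it did in the well. There was no bulky growth to lose, so her direct counts are appropriate and a transfer assay is unnecessary.

I would keep her procedure and write it up as follows.

1. Colonize eight similar seedlings per strain for 48 hours under the same conditions. Each seedling provides one replicate.
2. Dip every root twice in fresh medium to remove the culture liquid carried with it.
3. Record root length, so that larger roots do not give a strain an advantage.
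4. Vortex each root with glass sand in 1 mL of saline for five minutes, and inspect a drop to confirm that the cells are separate.
5. Plate serial dilutions and use plates with well-separated, countable colonies.
6. Calculate colony-forming units per mm as colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm), with both volumes in milliliters.
7. Take the logarithm for each root, average within strains, and show the individual values and confidence intervals beside the ranking.

She can name the top strain as the best colonizer under these conditions, or report a tie if the leaders cannot be distinguished. A pair of her micrographs would usefully document the rinse. Any claim about survival in soil or better cress growth would require pots, but the comparison she set out to make stands as it is.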